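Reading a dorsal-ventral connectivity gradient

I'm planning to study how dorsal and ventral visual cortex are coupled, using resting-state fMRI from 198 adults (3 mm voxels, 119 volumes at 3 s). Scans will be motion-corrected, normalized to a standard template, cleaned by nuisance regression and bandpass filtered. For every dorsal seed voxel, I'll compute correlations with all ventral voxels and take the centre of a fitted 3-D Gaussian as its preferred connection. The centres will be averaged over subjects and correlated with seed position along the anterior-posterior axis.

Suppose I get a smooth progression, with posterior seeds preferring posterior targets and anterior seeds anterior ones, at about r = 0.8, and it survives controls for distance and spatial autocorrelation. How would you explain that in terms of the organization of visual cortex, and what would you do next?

If this result proved misleading despite the distance and autocorrelation controls, one unchecked step would be group averaging. However, the slope of the averaged centres equals the average of the individual slopes. Unrelated individual maps would average towards a flat map, so an orderly progression requires a shared tendency. Averaging 198 people will suppress the considerable noise in six-minute scans and hide local differences, making r = 0.8 higher than a typical individual value. For the direction itself to mislead, a minority would have to drive it, which is unlikely given how consistently visual cortex is laid out.

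Another unchecked step is the Gaussian fit, which can place a centre between two separate peaks. A gradual change in their relative strength would then resemble a moving target. This could exaggerate point-to-point smoothness, but anterior seeds would still have to favour more anterior targets. Signal spread between the streams near the occipital pole would be the more direct way to create a false gradient, and the stated controls address that.

The likeliest reading is therefore real, topographically ordered coupling between the streams. Both progress from early retinotopic areas posteriorly to more integrative areas anteriorly, and regions at similar stages share inputs and communicate, partly through the vertical occipital fasciculus. Matching visual-field eccentricity probably contributes too, especially in early medial cortex, where moving forward means moving from central to peripheral vision. The correlation alone does not apportion these explanations or establish direct connections.

The next step is to use a retinotopic atlas to test whether hierarchical level predicts coupling after accounting for eccentricity, and whether the gradient persists outside V1 to V3. Individual slopes would show its prevalence, and inspection of the unfitted maps would distinguish continuous shifts from steps between areas. Longer scans with individual retinotopy and tractography could then test its functional and anatomical basis.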